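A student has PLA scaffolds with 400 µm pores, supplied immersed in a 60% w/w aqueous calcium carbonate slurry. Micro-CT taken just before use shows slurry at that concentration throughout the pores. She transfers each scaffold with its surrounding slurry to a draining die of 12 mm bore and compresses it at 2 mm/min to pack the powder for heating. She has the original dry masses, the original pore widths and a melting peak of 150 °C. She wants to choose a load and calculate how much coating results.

A coating forms wherever particles touch the polymer as it softens, so the particles must first reach the pore walls. When a press has to drive concentrated slurry into empty pores in a draining die, a slow stroke can leave little coating, probably because the slurry dewaters before entering. That case calls for about 100–200 mm/min. Here the scans show that the pores are already full. Drainage has no filling to compete with, and she can keep 2 mm/min.

The remaining steps follow from what each quantity represents.

1. The load must pack the powder without deforming the struts, so compress a spare and choose a force F below yield. Nominal pressure is F/A. The bore area A is π × 6², or about 113 mm², so 1200 N, if the spare permits it, gives about 10 MPa.

2. Press to that force and stop. Removing only part of the water is enough.

3. Softened struts need support, so leave the packed powder in place and heat at 155 °C for 45 minutes. Longer heating narrows the pores further.

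4. Loose powder and water would both count as coating on a balance. Cool the scaffold, sonicate it in water for 30 minutes and dry it.

5. The final mass m₁ is the original mass m₀ plus the retained ceramic. The coating fraction is therefore (m₁ − m₀)/m₁.

6. A layer of thickness h on two facing walls reduces the pore width from w₀ to w₁ = w₀ − 2h. Hence h = (w₀ − w₁)/2. This is an estimate, since movement of the hot polymer can also change the width.

7. Total mass does not show where the ceramic lies. Section a finished scaffold to inspect the interior, and threshold electron micrographs to obtain coverage as coated area divided by total area.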